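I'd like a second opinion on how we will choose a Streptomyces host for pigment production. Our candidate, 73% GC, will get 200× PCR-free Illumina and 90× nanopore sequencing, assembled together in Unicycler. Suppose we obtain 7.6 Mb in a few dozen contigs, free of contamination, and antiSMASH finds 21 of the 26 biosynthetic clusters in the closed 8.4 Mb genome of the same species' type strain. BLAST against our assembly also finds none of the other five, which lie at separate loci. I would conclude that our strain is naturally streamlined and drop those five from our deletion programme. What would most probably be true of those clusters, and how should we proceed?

Streptomyces strains do differ in their biosynthetic clusters, and their linear chromosomes can lose large stretches of the arms, so real absence is possible. But five separate loci would need several events unless they all lie in lost arms. I am also comparing a draft with a closed genome, so the missing 0.8 Mb could reflect how the sequences were built.

Contamination is excluded, and overall depth is ample. If antiSMASH had merely overlooked clusters split across contigs, BLAST should still find pieces. However, both searches examine the same assembly, so their agreement says nothing about sequence that never entered it.

A few dozen contigs is what bothers me, since 90× nanopore coverage with reasonable read lengths should give a nearly complete chromosome. Hybrid Unicycler starts from an Illumina graph, filters out low-depth pieces and uses long reads mainly to bridge what remains. Regions poorly represented or badly tangled in that graph can be lost even when nanopore reads cover them, although results differ between labs and some obtain nearly complete hybrid assemblies. PCR-free preparation reduces GC bias, but cluster amplification and sequencing can still struggle with extreme GC, and biosynthetic genes can be both GC-rich and repetitive. Collapsed terminal inverted repeats might explain some missing length, but would leave one copy for BLAST to find.

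I therefore think it more likely than not that most of the five clusters are present in the strain and missing from the assembly. The existing data can settle this without more sequencing.

I would keep all five in the deletion programme, reassemble from the nanopore reads with Flye, polish with the Illumina reads and rerun antiSMASH. Before dropping any cluster, I would map the raw nanopore reads to the type strain genome and require no coverage across that locus, together with reads spanning the deletion junction or supporting a shortened chromosome end. Until then, the candidate should get no credit for being streamlined.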